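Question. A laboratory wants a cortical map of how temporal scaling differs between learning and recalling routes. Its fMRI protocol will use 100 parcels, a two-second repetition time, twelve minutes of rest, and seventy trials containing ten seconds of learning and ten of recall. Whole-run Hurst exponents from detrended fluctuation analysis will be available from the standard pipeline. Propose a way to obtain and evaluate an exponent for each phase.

Model answer. Phase estimates will require stitching together scattered intervals, whereas the pipeline's values describe unbroken recordings. A convenient reference is misleading if the quantity is sensitive to a treatment that the reference never received, since subtraction leaves the treatment's effect in the result.

Stitching is such a treatment for task BOLD. Short segments locked to a phase generally produce a higher exponent than their parent run, and land near similarly segmented rest. The shorter scaling range and altered trial rhythm are candidate explanations, neither confirmed. A map of learning minus whole run would probably show widespread increases, and these would be wrongly attributed to navigation.

The useful map compares one spliced series with another in each parcel. Take five volumes from each learning onset and join them chronologically to give 350 points, then repeat for recall. Divide rest into five-volume pieces and shuffle seventy of them into a reference. Calculate the fluctuation function with quadratic detrending, and fit all three over the same small scales, checking that each log-log plot is straight there. Refitting the intact runs over those scales should indicate how much of the rise comes from the range alone. Report learning minus recall, and each phase minus segmented rest, for every parcel, because a cortical average can hide large regional differences.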